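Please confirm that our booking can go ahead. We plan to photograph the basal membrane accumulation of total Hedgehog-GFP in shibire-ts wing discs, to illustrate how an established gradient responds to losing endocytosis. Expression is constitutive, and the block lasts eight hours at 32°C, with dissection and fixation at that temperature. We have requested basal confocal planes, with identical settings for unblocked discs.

Cooling could release the block, but your discs stay warm until fixed.

We do pause over requests for a single level of a tissue, because a site known from long-term accumulation may be the wrong place to seek recent product. Hedgehog induced only as the block begins forms apically biased puncta without basal buildup, possibly because it lacks an older pool or reaches a lower dose. Basal planes would miss much of it.

That error requires carrying the pattern over to newly made protein. Your subject is the established pool, under precisely the conditions that produce basal accumulation. The booking stands, and we will take the basal planes as requested.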